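An effect can vanish when a test omits the circumstance that makes it matter.

In mouse stroke experiments, withdrawing a bare filament from an artery restores most flow unaided. An antiplatelet drug may seem useless, probably because little clot remains. A collagen-coated filament leaves a deficit to treat.

Likewise, a mutant protein can withstand heat normally in dilute buffer, yet prove fragile among concentrated polymers that imitate the cell interior, probably because crowding alters folding and encourages molecules to stick together.

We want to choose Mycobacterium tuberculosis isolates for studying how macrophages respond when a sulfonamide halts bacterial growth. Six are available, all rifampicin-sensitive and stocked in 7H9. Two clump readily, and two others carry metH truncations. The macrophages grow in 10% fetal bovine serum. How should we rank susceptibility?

Ranking in the stock medium would also omit part of the real setting, hiding whatever depends on it.

| Simplified test | Omission | What is missed |
|---|---|---|
| Bare filament | Clotting trigger | Drug benefit |
| Buffer | Crowding | Instability |
| 7H9 | Vitamin B12 | Susceptibility |

Host cells appear to provide B12, which represses the backup methionine synthase MetE. Where MetH is defective, folate becomes trapped and sulfonamides gain potency, so plain broth could conceal the best candidates.

Measure minimum inhibitory concentrations without B12, with 1 µM B12, and with B12 plus 1 mM methionine to check for simple starvation. Include a MetH-intact reference. Rank by the B12 values, provided that the matching drug-free controls grow.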